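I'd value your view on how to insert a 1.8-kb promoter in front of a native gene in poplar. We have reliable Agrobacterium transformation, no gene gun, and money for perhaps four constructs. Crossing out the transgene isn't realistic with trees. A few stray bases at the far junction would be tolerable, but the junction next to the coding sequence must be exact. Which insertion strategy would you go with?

I'd use Cas9 and homology-directed repair from a geminivirus replicon, delivered by Agrobacterium. Homology gives you the exact junction on the coding side, and your tolerance at the far end means you can also keep events that resolved there by end joining. Expect low frequencies, possibly below 1%, and plan on a few hundred independent events.

Cut as close to the start codon as you can, and make sure the insertion destroys the guide site. Use about 1 kb of homology on the coding side and 500 to 800 bp upstream, matched to one sequenced haplotype of your clone. Test two or three guides as ribonucleoproteins in protoplasts if you can, which saves constructs.

I'd spend the four like this:

- The first would carry the best guide and the donor on a bean yellow dwarf virus replicon.
- The second would use another guide, as insurance against poor cutting.
- The third would have no replicon. Put a U6 promoter outside the coding-side arm, reading back into the donor, with guide sites flanking the whole module to release it. U6 placed there can raise knock-in, perhaps by opening the donor duplex, though this is unproven in poplar. This is the better route if Rep causes browning or poor regeneration.
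- The fourth I'd hold back until you have junction PCR results from pooled callus, at about four to six weeks. If the third disappoints, one use is to try U6 at the other end, since the better placement may vary by locus.

Since you can't cross, put Cas9, Rep and the marker between lox sites with a heat-inducible, intron-containing Cre from the outset. Excision leaves a T-DNA remnant and can be incomplete. If the trees must be free of that, you would need transient delivery without selection and far more screening.

Screen with primers outside the arms, then sequence across the whole allele, because random donor copies also join your promoter to the start of the gene. Regenerate positives once more from leaf to resolve chimeras. One edited allele is usually enough for increased expression.

If homology fails, insert by end joining into the 5' UTR, leaving the native start codon untouched. That only suits you if a small UTR scar is acceptable, and you must check orientation and stray ATGs.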